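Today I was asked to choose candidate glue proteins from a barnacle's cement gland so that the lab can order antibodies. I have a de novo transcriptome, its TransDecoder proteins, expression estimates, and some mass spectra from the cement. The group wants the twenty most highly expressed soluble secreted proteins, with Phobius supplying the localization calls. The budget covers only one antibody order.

My ranking can only include proteins that survive the secretion filter, so that filter deserves most of my attention. Nobody has verified these starts. TransDecoder may pick a methionine too far upstream or translate from the transcript's edge. The surplus residues move a signal peptide inward, where Phobius may call it a transmembrane helix. I could lose the most abundant glue protein that way, even if its ORF is labeled complete. I will fix the starts before discarding anything.

1. I will run Phobius on every ORF, including 5′-partials, which may hold whole proteins.
2. I will pull out proteins that lack a signal peptide but have a helix beginning in roughly the first 70 residues.
3. I will search upstream from each helix to the closest methionine, cut off everything before it, and log the edit. This preserves the hydrophobic core. If there is no methionine, I will mark the protein unresolved.
4. I will run Phobius again and adopt only those starts that yield a signal peptide.
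5. I will pool these flagged rescues with the first-pass positives, then drop proteins that still have helices and rank by expression.

The window is untested, so I will plot the fraction rescued against original helix position and widen it if rescues are still common at the boundary. To estimate what one pass would have missed, I will calculate rescued / (rescued + first-pass positives).

The false-positive rate is unknown, and trimming can disguise a real membrane anchor, which calls for extra care across an unfiltered proteome. Before ordering an antibody against a rescue, I want homologs that start nearby, no conservation in the deleted segment, and a second predictor's agreement on cleavage. Cement peptides matching the deleted segment would count against my edit.

I will also tell the group that this cannot recover unassembled signal peptides or proteins exported without one.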